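An iron-uptake assay is meant to reveal whether a compound feeds iron to bacteria. However, the casamino acids used to enrich the medium can deliver iron too, through an unidentified ingredient. Controls grow well unaided, and a useful compound appears to offer little.

An interferon assay should reveal whether a drug rouses a cell's defences. However, medium containing human platelet lysate can activate that pathway in glioblastoma cells, probably shrinking the drug's apparent effect. Each assay has a control that is quietly receiving the input under study.

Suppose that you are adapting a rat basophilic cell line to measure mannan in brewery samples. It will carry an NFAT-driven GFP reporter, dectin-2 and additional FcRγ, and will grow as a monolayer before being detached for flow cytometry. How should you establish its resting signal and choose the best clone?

Match the parts first.

| Assay | Added input | Existing supply | Misleading control |
|---|---|---|---|
| Iron uptake | Iron carrier | Casamino acids | Good growth |
| Interferon | Drug | Lysate medium | Active signalling |
| Lectin | Mannan | Possibly the culture's glycans | High GFP |

In monocytic reporters, extra FcRγ probably reveals dectin-2 binding to mammalian glycans. Suspect this in the rat line too, where it would inflate your estimate of spontaneous activity. The remedy differs from the other cases, because changing medium leaves the cells' own glycans in place.

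- Check receptor dependence using parental, receptor-only, adaptor-only and double-expressing cells.
- Allow about 48 hours in 25 mM mannose, 25 mM galactose or normal medium, then mock-stimulate for 16 hours. Self-recognition should show as dimming with the competitor, mannose, alone. Confirm that an unrelated pathway still responds.
- Remember that bright clones with low EC50 values may distinguish doses poorly. Measure about 100,000 cells per clone over ten doses, and choose by channel capacity, the information that GFP can carry about dose.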